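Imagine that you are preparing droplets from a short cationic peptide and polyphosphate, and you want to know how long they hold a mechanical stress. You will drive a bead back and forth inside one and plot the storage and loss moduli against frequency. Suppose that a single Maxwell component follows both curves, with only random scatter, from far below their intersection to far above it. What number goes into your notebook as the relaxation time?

You write down one over the angular frequency at the intersection. Let us see why.

For a Maxwell fluid, the storage modulus divided by the loss modulus equals ωτ. Where the curves meet, that ratio is one, so τ = 1/ω. If your axis is in hertz, remember to multiply the frequency by 2π first.

When would this reading let you down? Certain reconstituted condensates relax on two timescales, one five or more times the other. Give the quicker process more than about a quarter of the slower one's viscosity, and the intersection points closer to the quick time. You would then fit two Maxwell components to get at the slow one.

But look at what we supposed. One component accounts for both curves on both sides of the crossing. A second process strong enough to move the crossing that far would leave a systematic misfit, and you have only scatter. Extra parameters would have nothing to explain. So take the crossing frequency f and record τ = 1/(2πf).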